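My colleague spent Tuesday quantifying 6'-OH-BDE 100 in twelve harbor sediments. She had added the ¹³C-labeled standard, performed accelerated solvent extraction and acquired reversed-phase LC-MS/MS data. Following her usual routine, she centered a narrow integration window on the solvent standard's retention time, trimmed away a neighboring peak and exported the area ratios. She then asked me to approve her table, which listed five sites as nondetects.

The table needs reintegration. Accelerated solvent extraction promotes conversion of this compound and its label into an unidentified, slightly earlier-eluting OH-pentaBDE, so her trimming may have discarded analyte. She should find parent and product in each injection's labeled trace, then accept native peaks that coelute and show the confirmation transition. The ratio to use throughout, including calibration, is native parent plus product area divided by labeled parent plus product area. All five nondetects need inspection at the earlier position, and any detection resting there alone should be flagged.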